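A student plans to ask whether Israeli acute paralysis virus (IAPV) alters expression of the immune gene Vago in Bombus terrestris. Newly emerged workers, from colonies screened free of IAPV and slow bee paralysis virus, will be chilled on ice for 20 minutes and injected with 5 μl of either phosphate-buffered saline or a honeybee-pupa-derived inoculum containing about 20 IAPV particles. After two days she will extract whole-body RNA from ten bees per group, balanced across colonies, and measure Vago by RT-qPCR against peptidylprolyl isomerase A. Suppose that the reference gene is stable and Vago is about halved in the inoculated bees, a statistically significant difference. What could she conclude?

My first question is what else comes with an inoculum grown in honeybee pupae. Pupae often carry deformed wing virus, black queen cell virus or sacbrood virus, and screening the bumblebee colonies says nothing about the stock. But the dose matters here. A propagated IAPV stock ordinarily needs enormous dilution to reach about 20 particles per injection. A contaminant at 1% of the IAPV level would average only 0.2 particles per bee. To explain a halving across the group, it would need to be comparably abundant, establish infection from a tiny dose and alter Vago within two days. That is unlikely for a stock in which IAPV was amplified, and an RT-qPCR check of the stock would readily expose it. The same dilution makes pupal proteins and debris an implausible cause, so saline is a reasonable control.

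I also wonder whether a dose and timing that would work in honeybees can be relied on in a bumblebee. Here the necessary property is susceptibility, and Bombus terrestris does support rapid IAPV replication after injection, which bypasses the gut barrier. Two days is a reasonable interval for infection to develop. Occasional failed infections would tend to shrink the difference, and she can confirm viral loads in the RNA she already has. Chilling and wounding can alter immune expression, but both groups receive them, and the reference gene is stable.

I would conclude that IAPV injection lowers whole-body Vago mRNA to about half the saline control level at two days in these young workers, most likely as a result of infection. That answers her question. It does not establish that the virus actively suppresses Vago, since the fall could be part of the host's response to illness, and it does not show which tissues change or whether Vago protects against the virus.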